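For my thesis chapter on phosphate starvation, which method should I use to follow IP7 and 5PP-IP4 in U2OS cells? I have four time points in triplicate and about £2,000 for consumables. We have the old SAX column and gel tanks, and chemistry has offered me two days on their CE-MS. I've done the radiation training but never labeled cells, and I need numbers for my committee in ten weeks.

I'd use the CE-MS, provided it's a sensitive instrument such as a triple quadrupole. Twelve samples fit into a day, and you avoid learning labeling against a deadline. Gels are unlikely to detect 5PP-IP4 or starved IP7 levels.

Request carbon-13 internal standards now, probably from a specialist lab, and ask chemistry to separate your two days. Use the first by week three for fed and starved pilot samples, since 5PP-IP4 may fall below detection, and the second by week seven.

Start with one or two 15 cm dishes per sample, using dialyzed serum in both conditions and parallel dishes for protein normalization. Wash with saline, since PBS supplies phosphate. Extract in ice-cold 1 M perchloric acid, add standards, bind to about 5 mg of titanium dioxide beads, elute with roughly 3% ammonia, and concentrate to 30 microliters. Chemistry can start with a bare fused silica capillary, 35 mM ammonium acetate at pH 9.7, and negative ion detection.

If the pilot misses 5PP-IP4, pool more dishes or report an upper limit. If it misses IP7 too, switch to SAX with an experienced colleague, labeling for five days with tritiated inositol. Get a quote early, because label and scintillant could swallow your budget and limit you to two time points. On SAX, integrate the 5PP-IP4 peak separately from the minor IP5 just before it, and treat it as an upper estimate, since another species can coelute.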